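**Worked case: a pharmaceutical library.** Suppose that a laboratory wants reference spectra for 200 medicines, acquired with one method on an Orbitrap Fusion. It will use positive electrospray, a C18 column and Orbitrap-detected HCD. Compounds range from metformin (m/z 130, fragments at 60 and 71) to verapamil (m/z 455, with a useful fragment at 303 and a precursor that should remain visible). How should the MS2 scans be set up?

The wanted ions span more than a sevenfold range. Whenever one acquisition must cover so much, the range that software permits may exceed the range that hardware handles well, and signals near one edge shrink without warning.

Metformin invites a first mass of 50, as would work on a Q Exactive. On the Fusion, however, ions above roughly five times the first mass can be poorly detected, probably because they are transmitted inefficiently. Verapamil's peaks above 250 would then be understated. It would look overfragmented, and the library would preserve the distortion.

Begin with a first mass of 85, useful to about 425, and give precursors below 250 an additional scan from 50. Because findings differ among laboratories, validate this arrangement on metformin, verapamil and a compound of intermediate mass. Acquire each from 50, 70, 85 and 100, holding collision energy and ion filling constant, and compare absolute intensities of heavy fragments and surviving precursor. Verapamil may need 100. Adopt the lowest main start that preserves these ions, and only then tune collision energy.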